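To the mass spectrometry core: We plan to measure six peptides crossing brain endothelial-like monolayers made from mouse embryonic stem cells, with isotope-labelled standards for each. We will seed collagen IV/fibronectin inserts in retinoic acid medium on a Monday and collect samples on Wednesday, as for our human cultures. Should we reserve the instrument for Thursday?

Reply: Signal suppression by culture medium would normally be my first question, but your labelled standards correct for it.

The booking does assume that new cells keep pace with familiar ones. Anything slower, examined on that assumption, appears to lack an ability it is still acquiring. Some cancer lines seem resistant to an inhibitor of the enzyme MTAP at six days, yet prove very sensitive at twelve.

Your Wednesday monolayers will still be sealing, so we would report exaggerated permeabilities with little separation between peptides.

These mouse cells climb from about 140 Ω·cm² on day 3 to 350–400 on day 7. Keep your coating, which gives over twice the resistance of laminin-511, and feed daily with retinoic acid, including the weekend. Plan transport for day 7 or 8, letting the resistance plateau settle it within days 5–10, and reserve our instrument for the second Thursday.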